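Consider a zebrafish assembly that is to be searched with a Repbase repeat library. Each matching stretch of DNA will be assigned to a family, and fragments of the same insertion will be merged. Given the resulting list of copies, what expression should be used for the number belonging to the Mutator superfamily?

Let n(f) be the number of copies assigned to family f. Let L(f) equal 1 if the library calls that family Mutator, and 0 otherwise. Because hits inherit labels, the usual total is

N(labelled) = Σ n(f)L(f).

The genome search measures only n(f). Thresholds and merging alter that factor but never test L(f), so one wrong label misplaces a whole family. Repbase's supposedly autonomous zebrafish Mutator entries do not match Mutator transposases, and this sum could reach thousands with nothing confirmed.

We therefore need a factor based on evidence. Search each consensus in six translated frames against trusted transposases from diverse Mutator elements and other superfamilies, including hAT and P. Omit the tested entries from the references, since self-matches would merely return L(f). Use withheld intact and decayed Mutator elements to establish that the search can recognise real members.

Set V(f) to 1 if the catalytic domain best matches Mutator or the family clearly links to a validated one, and to 0 otherwise. Then

N(confirmed) = Σ n(f)V(f).

Reassign families that clearly match another superfamily, and list the remaining labelled copies as unconfirmed. Report N(confirmed), or "none confirmed" if every V(f) is 0.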